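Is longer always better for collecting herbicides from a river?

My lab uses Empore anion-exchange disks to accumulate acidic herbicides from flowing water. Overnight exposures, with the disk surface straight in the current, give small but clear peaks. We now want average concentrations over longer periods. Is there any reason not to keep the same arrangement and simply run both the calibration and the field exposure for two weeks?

Yes, there are two separate time limits.

The more serious is physical. An unshielded disk in rapid river flow may start losing its integrity at about seven days, so your second week could produce disks that are hard to pick up and extract. That figure reflects one disk type in one set of conditions, so check it by sacrificing a few locally. Use your present arrangement for yes-or-no screening over roughly one to four days. For anything longer, add a 0.2 µm polyethersulfone membrane, accept the slower uptake and calibrate with it fitted.

The other limit is equilibration. A shielded disk can look perfect after two weeks yet have passed half of equilibrium on day six. For each herbicide, fit calibration masses to M(t) = M∞(1 − exp(−kt)) and draw a regression line through the points up to ln(2)/k. Its slope over the mean water concentration is the sampling rate Rs, and field concentration equals M/(Rs × t). Deploy for longer only when later points hardly move that slope, or your averages will tend to read low.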